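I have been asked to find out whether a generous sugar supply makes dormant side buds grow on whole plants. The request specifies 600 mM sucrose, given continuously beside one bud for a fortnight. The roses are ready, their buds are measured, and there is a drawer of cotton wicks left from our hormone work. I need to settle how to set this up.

Those wicks won't do. At 300 mM and beyond, sugar can crystallize on them even when covered, so I could mistake underfeeding for no effect. I'll keep the concentration and change the route. I'll trim the bud's own leaf to the two leaflets closest to the stem and immediately dip its cut central stalk, the rachis, into a 1.5 mL tube of solution. I'll keep it submerged, then take off 0.5 cm after a week and reimmerse it. Later uptake is less certain, so I'll weigh the tubes against an evaporation blank.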